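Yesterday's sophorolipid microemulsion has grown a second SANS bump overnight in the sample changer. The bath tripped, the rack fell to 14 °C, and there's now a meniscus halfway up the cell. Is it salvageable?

Probably, yes. The meniscus means it has phase-separated on cooling, which is normally reversible, and the second bump most likely comes from the beam sampling two phases.

- Check that the cap is tight and the total fill level hasn't dropped, and keep both layers in the cell.
- Return it to its original temperature for 20 to 30 minutes, then invert it repeatedly while warm. Warming alone can take days to remix the layers. If they won't move in a narrow cell, transfer everything to a warm vial and mix there.
- Let it stand for another half hour. It should be clear, with no meniscus, and dark between crossed polarisers.
- Take a short run and a transmission. If peak position, height and width match yesterday's within a few percent, and hold an hour later, carry on.

If crystals or birefringence persist, try 35 to 40 °C briefly, then remix at the working temperature, since sophorolipids, especially lactonic ones, can crystallise in the cold. If it still splits or the peak has shifted, suspect evaporation or pH drift from ester hydrolysis, and make a fresh sample.

Use the bath log to flag every run since the trip, and check the rest of the rack, because a meniscus outside the beam can leave a normal-looking curve from the wrong composition.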